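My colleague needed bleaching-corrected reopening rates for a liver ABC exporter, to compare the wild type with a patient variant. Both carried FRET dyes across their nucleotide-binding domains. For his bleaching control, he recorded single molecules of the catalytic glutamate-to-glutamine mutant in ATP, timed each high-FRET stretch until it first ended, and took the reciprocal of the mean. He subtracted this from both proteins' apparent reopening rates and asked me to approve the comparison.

I cannot approve it yet, because the subtraction assumes that only bleaching ends the mutant's high FRET. A mutant can open without hydrolysis, simply by reversing closure, and may stay closed no longer than wild type. If it reopened after 30 seconds and the dye lasted 100, his bleaching rate would be about four times too high. Subtracting it could erase most of the real reopening rate and distort the ratio between proteins.

He should first inspect what follows each drop, since a return to high FRET points to opening and reclosure. He should then calculate k_bleach as irreversible losses during closed segments divided by total closed time, censoring segments at opening. The corrected rates follow from 1/τ_closed = 1/τ_observed − k_bleach.

If he wants a continuously closed control, he should measure occupancy and corrected dwell time for both the mutant and wild type with 1 mM orthovanadate, keeping 5 mM Mg-ATP and saturating substrate present. Vanadate sometimes leaves most molecules open, so either candidate must be well populated and clearly outlast untrapped wild type.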